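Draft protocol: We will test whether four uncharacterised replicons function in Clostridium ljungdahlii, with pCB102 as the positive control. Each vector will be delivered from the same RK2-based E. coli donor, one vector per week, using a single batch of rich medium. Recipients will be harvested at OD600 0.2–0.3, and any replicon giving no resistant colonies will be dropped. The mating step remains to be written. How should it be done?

Comments: You will be interpreting absence, downstream of a step that works only while cells are in contact. Anything that loosens that contact can imitate a true negative. Surplus water probably does so by keeping cells afloat when they would otherwise settle tightly together.

Wet matings do give fewer transconjugants in this system, and success is rare to begin with. A usable but modest replicon could therefore score zero and be discarded. Moreover, plates poured together will dry as the weeks pass, which could favour whichever vector comes last. Water on the plate needs to be both low and consistent, and the recipient population large:

1. Pour antibiotic-free 1.5% agar on the same schedule before every run. Dry the plates unsealed and inverted at 37 °C for two days, then make them anaerobic. A brief airing is unlikely to suffice.
2. Collect 40 mL of recipient and 40 mL of donor per mating, including a pCB102 mating each week.
3. Wash the donor in anaerobic medium and combine the pellets in about 100 µL in total.
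4. Spread the mixture and incubate anaerobically at 37 °C for 12–20 hours. Leave the plates unbagged, so that it is completely dry before you recover the cells for selection.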